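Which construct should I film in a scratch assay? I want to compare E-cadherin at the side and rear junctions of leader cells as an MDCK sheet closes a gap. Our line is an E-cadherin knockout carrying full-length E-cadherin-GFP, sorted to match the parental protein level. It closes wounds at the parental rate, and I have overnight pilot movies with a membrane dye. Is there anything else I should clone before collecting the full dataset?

No, use the line you have. A special reporter becomes necessary when you must overexpress a cadherin in cells that still make their own. In that setting the intact molecule can block movement, and so can a non-adhesive version whose tail probably competes for catenins. The remedy there is to drop repeats EC2–EC4 and exchange the tail for the fluorophore.

Your fusion replaces the missing protein at its normal level, so you have no excess and no native E-cadherin to compete with. It needs both its ectodomain and its tail to do that job. A doubly deleted version would rescue nothing and would have no endogenous E-cadherin to follow.

Go ahead with ordinary junction measurements. Hold the acquisition settings constant and avoid saturation. Trace each leader's side and rear contacts from the dye channel, subtract background, correct for bleaching and calculate GFP intensity per unit junction length. Take the side-to-rear ratio within each cell, then summarize by independent experiment, because cells along one scratch are not independent replicates.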